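Motion and force can depend steeply on the space around a body and the shape of whatever touches it.

A pyramidal probe pressed deep into a cell nucleus raises a membrane tension signal, which climbs further on withdrawal, probably because pulling out stresses the cell again. With a sharpened cylinder, that second rise is absent.

Fruit flies walk freely under either a 3 mm or a 2 mm ceiling, yet the lower one makes their paths less straight. Females change more, probably because they are larger. In both cases, minor hardware differences can pass for biology.

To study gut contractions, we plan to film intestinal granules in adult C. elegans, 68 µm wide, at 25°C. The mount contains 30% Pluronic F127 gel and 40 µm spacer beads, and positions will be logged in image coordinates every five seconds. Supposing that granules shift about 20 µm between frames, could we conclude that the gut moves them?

This inference trusts one chosen clearance to stop a body, although a little extra room can permit much more movement.

| Case | Geometric detail | Tempting reading |
|---|---|---|
| Nucleus | Tip shape | Intrinsic recovery behaviour |
| Flies | Headroom | Sex difference |
| Worm | Coverslip gap | Gut contraction |

The mechanisms differ, and while flies need more room, worms need less. Any crawling will be counted as gut activity.

So the conclusion would be unsafe. Adults in this gel can move about 120 µm in five seconds uncompressed, and about 24 µm with 40 µm spacers, enough to explain the whole result. Reaching 1–2 µm takes flattening them to half their width or slightly less. Use 30 µm beads, press the coverslip onto a single layer, and finish within ten minutes, which adults tolerate well. Results vary between labs, so track a mid-body landmark on the body wall in several animals before crediting any movement to the gut.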